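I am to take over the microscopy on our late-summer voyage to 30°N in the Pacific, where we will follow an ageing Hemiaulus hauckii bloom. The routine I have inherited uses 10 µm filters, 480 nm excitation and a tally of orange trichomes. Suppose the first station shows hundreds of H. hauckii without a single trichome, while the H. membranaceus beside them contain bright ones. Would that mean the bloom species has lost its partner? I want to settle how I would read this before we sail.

I must crush some live cells before writing down any loss. The symbiont of bloom-forming H. hauckii can fluoresce red and be invisible on filters, leaving hosts apparently empty when nearly all are occupied. Nobody knows why it looks red. The bright trichomes in H. membranaceus would tell me only that I can see the orange form.

I will take a vertical haul through the top 50 m with a 35 µm net and work on it straight away. From that one sample I will score about 30–50 cells, spread over several chains, in each of three preparations: filtered, intact on glass and crushed on glass. A clean slide alone is usually not enough, so I need to press lightly and tease each cell's contents apart. Under transmitted light and fluorescence optics that pass red, any trichome with a heterocyst counts.

If the dispersed cells are empty too, I will write "none detected" with the number scored. If they hold trichomes, I will reject the filter zero, score crushed cells from then on and count hosts separately.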